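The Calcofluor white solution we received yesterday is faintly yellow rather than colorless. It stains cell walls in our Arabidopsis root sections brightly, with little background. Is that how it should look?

Yes, that's normal. Calcofluor white is a pale yellow compound, and its solutions range from nearly colorless to light yellow depending on concentration. Bright walls with little background show that yours is working well, so carry on with your current protocol.

Keep the bottle tightly closed and protected from light at the temperature on the label, and make working dilutions fresh, since dilute solutions are more light sensitive. If you plan to compare wall intensity between samples, use the same bottle, staining time and exposure throughout.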